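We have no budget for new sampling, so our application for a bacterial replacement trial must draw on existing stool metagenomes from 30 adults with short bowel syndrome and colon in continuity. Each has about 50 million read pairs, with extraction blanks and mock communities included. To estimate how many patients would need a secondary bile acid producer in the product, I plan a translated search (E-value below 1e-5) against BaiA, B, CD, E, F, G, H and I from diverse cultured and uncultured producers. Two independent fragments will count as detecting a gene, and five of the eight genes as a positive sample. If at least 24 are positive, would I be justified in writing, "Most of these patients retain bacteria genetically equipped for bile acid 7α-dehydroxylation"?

Depth seems adequate for the purpose. A producer making up 0.01% of 50 million read pairs would contribute 5,000 pairs, or one to two per kilobase, which is around the detection boundary. Rarer producers could be missed, but that would not undermine a claim that most patients are positive. The blanks address contamination, and 24 of 30 has a lower 95% confidence limit above 60%, enough for "most".

What matters next is whether a sample without producers would score negative. An E-value of 1e-5 indicates homology, which need not mean shared function. BaiA is a short-chain dehydrogenase, BaiB a CoA ligase, BaiCD and BaiH are flavin oxidoreductases, BaiF is a CoA transferase, and BaiG a major facilitator transporter. All belong to families widespread in bacteria that cannot 7α-dehydroxylate. Six genes could thus be detected without the more diagnostic BaiE, and only five are required. At this depth, two fragments are a trivial hurdle.

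Short bowel syndrome makes this especially consequential, because producers may be depleted while lactobacilli and enterobacteria, which carry relatives of these proteins, expand. Patients who most need replacement could score positive. Diverse producer references improve sensitivity but give these reads no better competing match, and the mock communities test specificity only if they lack producers and undergo the same search.

The sentence would therefore not be justified, even with 30 positives, and the count could seriously understate the need for a producer in the product. The existing reads should be reanalysed competitively against true Bai proteins and their non-Bai relatives, requiring high identity over most of each read and support for BaiE among the detected genes. That rule should be verified on simulated producer-free and producer-spiked communities at matching depth before any prevalence enters the application. Neither step requires new sampling.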